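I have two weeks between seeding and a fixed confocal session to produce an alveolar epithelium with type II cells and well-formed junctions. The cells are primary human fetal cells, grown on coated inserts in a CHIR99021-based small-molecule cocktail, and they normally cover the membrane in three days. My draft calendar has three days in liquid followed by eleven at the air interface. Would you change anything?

Split your fortnight into seven days submerged and seven days in air. HTII-280-positive type II cells build up after the membrane is covered and do so best under medium, so lifting on day 3 sacrifices some of them. Remove the apical liquid on day 7, and keep feeding the same cocktail every two to three days while air matures the junctions and surfactant production. When time allows, extend submersion to day 14. This timing is not widely validated, so count HTII-280-positive cells per area against early-lifted inserts at your session.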